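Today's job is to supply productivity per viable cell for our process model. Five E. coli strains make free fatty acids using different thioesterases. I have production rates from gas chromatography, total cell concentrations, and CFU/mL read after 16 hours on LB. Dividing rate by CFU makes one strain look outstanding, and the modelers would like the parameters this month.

These CFU values come from whichever cells recovered fast enough to make a visible colony in 16 hours. Fatty acid producers can keep adding colonies for roughly five days, and the lag varies with the enzyme. Since CFU is my denominator, seeing only half the eventual colonies would double the apparent productivity. My star strain might just have many slow survivors.

I will repeat the rate measurements with matched platings of independent cultures at several dilutions, adding an inactive-enzyme control and blanks. After one night at 37°C, the plates will sit at room temperature, protected from drying, while I mark fresh colonies daily. I will allow at least five days and require two consecutive unchanged days from every strain, because that timing is only loosely established.

Plates ending near 30–300 colonies will give CFU/mL as colonies / (mL plated × dilution fraction). I will divide each volumetric rate by that value. The modelers will also get plateau times and rates per total cell, since cells that cannot form colonies may still make product.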